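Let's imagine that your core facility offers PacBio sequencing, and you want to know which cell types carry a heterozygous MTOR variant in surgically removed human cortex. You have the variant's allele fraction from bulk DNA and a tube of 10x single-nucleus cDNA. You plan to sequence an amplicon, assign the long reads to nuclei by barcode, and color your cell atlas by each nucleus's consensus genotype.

Before you color anything, work out how many mutants you ought to see. With nanopore reads from MTOR cortical dysplasia, that same procedure can call roughly two to ten times as many as bulk DNA predicts. Whether PacBio shares the problem is an open question, so build in the check.

First, amplify from unfragmented cDNA, keeping barcode, UMI and variant site together. Sequence the same pool on Illumina at about 50,000 read pairs per nucleus.

Second, make two sets of long reads. The permissive set needs only a barcode match. The strict set also needs each UMI to appear in the Illumina data for MTOR. Genotype them separately.

Third, for each sample and set, calculate 2 × VAF × mean(1 − 0.5^n). VAF is your bulk allele fraction, and we double it because a carrier has one mutant copy out of two. The n is a genotyped nucleus's UMI count at the site. If both alleles are expressed equally, the term in parentheses is your chance of catching a mutant molecule in a carrier.

Fourth, compare that prediction with the mutant fraction among genotyped nuclei, looking for severalfold gaps. If both sets fit, carry on. If only the permissive set is high, confirm any expression effects with strict calls. If the strict set is high, remeasure VAF and run material verified to lack the variant. If calls are low, treat reference-only nuclei as uncertain. Demand more supporting reads and UMIs whenever you see a large excess, or mutants among verified negative cells.

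And please don't appoint microglia as those negative cells. Labs disagree about whether they carry the variant. If mutant microglia survive strict calling, test DNA, ideally from single nuclei, before removing them.

Now you can color the atlas. Use strict calls to name carrier types, mark thinly genotyped types as unresolved, and save permissive calls for expression comparisons within the carrier types.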